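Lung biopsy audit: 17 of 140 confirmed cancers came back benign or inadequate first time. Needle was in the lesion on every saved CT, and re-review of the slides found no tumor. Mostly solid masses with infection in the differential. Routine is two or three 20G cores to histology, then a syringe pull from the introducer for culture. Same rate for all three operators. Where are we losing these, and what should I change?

You are probably sampling necrosis or inflamed lung within the mass, and may also be sending tumor cells to microbiology. The aspirate misses more cancers than cores do, but often different ones.

1. Split your existing syringe pull. Keep sterile portions for culture and, where plausible, tuberculosis PCR. Put the rest in formalin for a cell block, even when cores look good. Agree minimum volumes with both labs, and count malignancy in either specimen as positive.
2. Check the 17 reports and compare needle positions with PET or contrast CT. If cores show necrosis, inflammation or fibrosis, target the enhancing or PET-avid part, usually the rim, avoiding distal collapse.
3. If cores are scant or show normal lung, take four or five in different directions, 18G where safe, and confirm the notch spans the lesion.

If misses persist, add on-site cytology or a separate fine needle pass. Meanwhile, rebiopsy suspicious masses with nonspecific benign results, even if cultures are positive. Your gain is uncertain, so reaudit after about 50 cases, counting cancers found only by cell block.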